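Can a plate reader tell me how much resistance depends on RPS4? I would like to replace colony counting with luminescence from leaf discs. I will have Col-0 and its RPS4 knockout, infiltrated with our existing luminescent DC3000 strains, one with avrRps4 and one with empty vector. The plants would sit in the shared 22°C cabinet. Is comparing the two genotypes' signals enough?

Not in that cabinet alone. There the knockout restricts these bacteria as well as wild type, partly thanks to SNC1, so any instrument could make RPS4 look unnecessary. At 24°C the knockout is fully susceptible and wild type remains resistant. Not all labs get the same result, so grow and infect plants at both temperatures yourself. Check that luminescence tracks colony counts at each, then take protection as log empty-vector signal minus log avrRps4 signal. If the knockout's protection disappears on warming, quantify RPS4's share at 24°C and report both temperatures.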